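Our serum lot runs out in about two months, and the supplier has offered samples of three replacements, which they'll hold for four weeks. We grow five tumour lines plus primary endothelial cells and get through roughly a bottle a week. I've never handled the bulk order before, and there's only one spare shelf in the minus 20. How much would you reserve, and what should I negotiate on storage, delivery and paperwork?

I'd reserve about 80 bottles, assuming they're 500 mL, and have the supplier store most of them. That covers roughly 15 months with 20% spare. If funding or usage is uncertain, 60 is a sensible year's order. Check that the expiry comfortably outlasts either.

Ask for a fixed price, free frozen storage and delivery on request, ideally with invoicing per shipment and the right to release unused bottles without penalty. Measure your shelf, but eight or nine bottles every two months will probably fit, with each delivery arriving while you still have three. Get shipping and dry ice included, since small deliveries can eat the discount, and agree on same-lot replacement of anything arriving thawed or cracked. If they won't store it, price a manual-defrost freezer, which may cost less than repeated lot testing.

The written quote should state the lot number, quantity, expiry, storage end date and what happens to uncollected stock. Get certificates of analysis and origin for all three candidates, and compare endotoxin, haemoglobin, sterility, mycoplasma and virus results with your current lot. Match any heat inactivation or irradiation too. Talk to purchasing now, because an order this size may need competing quotes, and approval can outlast the hold.

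Request the samples today and run them beside your current serum for three passages, comparing doubling time, morphology and one assay you depend on. Test all five tumour lines if there's enough serum, otherwise the fussiest two. Let the endothelial cells decide, provided they use this serum, since they're likely to be the most sensitive. Keep their donor and starting passage the same throughout.

Aim to choose by the end of week three, and ask now for a two-week extension if they grow slowly. Book the first delivery while you have a fortnight of old serum left, and keep a bottle or two of that back for finishing experiments and troubleshooting.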